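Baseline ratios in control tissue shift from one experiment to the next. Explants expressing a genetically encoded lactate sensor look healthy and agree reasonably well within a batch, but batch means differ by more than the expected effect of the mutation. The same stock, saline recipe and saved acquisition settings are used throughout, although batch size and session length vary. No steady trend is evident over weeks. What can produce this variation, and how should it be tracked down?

My first suspect is the time between dissection and imaging. Lactate changes as explants sit in saline, and larger batches wait longer. Plot existing ratios against that delay, or against imaging order, including each day's first sample. Then dissect in staggered pairs and image after a fixed equilibration, such as 15 minutes.

Next come bath conditions, since temperature, oxygenation and pH drift during sessions and affect both metabolism and the sensor. Use fresh saline, keep flow and depth constant, and measure pH and temperature in the chamber. Saved settings also don't guarantee constant optical output, so warm up for 30 to 60 minutes, measure power at the objective and subtract background in each channel. Finally, match the animals' age, feeding and time of day.

To separate these, spend two or three sessions imaging a stable fluorescent reference and freshly dissected controls at the start and end, alongside controls held since the start. A changing reference implicates the microscope. If only held explants shift, it is the delay, and if fresh ones shift too, suspect the bath or animals.

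Meanwhile, interleave mutants and controls in every session and include batch in the analysis. If variation persists, finish each recording with saturating lactate and normalise to that plateau, provided the plateau itself doesn't differ between genotypes.

For resting Laconic comparisons in fly brains, you can also avoid the wait by fixing straight after dissection in ice-cold 4% paraformaldehyde, using one duration between 30 and 45 minutes. Relative differences can survive this, though they may shrink. First confirm that 40 mM lactate given before fixation lowers YFP/CFP in your tissue.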